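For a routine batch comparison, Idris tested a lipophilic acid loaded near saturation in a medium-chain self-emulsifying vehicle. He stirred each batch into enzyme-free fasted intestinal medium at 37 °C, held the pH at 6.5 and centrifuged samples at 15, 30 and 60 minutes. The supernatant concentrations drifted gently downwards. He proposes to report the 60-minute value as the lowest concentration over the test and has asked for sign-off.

Idris can report that value as planned. An endpoint can miss the minimum when lipase acts on this kind of formulation, because drug may enter dense oil and precipitate within minutes and later partly return. His medium contains no enzyme, so that digestion-driven dip cannot occur. A gradual decline is consistent with slow precipitation after dilution, which makes the last sample the appropriate minimum. He should calculate 100 × supernatant concentration / total concentration for each batch and label the result as a dispersion measurement. No additional early sampling is needed.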